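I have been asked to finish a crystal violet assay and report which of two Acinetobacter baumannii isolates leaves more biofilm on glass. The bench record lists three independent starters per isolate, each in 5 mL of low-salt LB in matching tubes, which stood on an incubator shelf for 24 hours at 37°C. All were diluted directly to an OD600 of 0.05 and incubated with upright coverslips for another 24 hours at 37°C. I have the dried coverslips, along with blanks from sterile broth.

My first question is whether anything besides the isolate could explain a difference. Equal starting OD does not guarantee equivalent inocula, because a shaken starter of this species gives much less biofilm at 24 hours than a static one. That would matter if one isolate had been shaken, or if both had been shaken and the signals were too faint to separate. Here, every starter stood on a shelf, with the same vessel, volume and age, and went directly into the assay. There is no agitation effect to untangle, so I can finish in the ordinary way.

1. I will label each coverslip by isolate and starter so that the independent cultures remain identifiable.
2. I will stain all of them, including the blanks, in 0.04% crystal violet for 20 minutes.
3. I will wash away the free dye, handling each coverslip in the same way.
4. I will extract the bound dye in equal volumes of 33% acetic acid and read it at 600 nm. If an extract exceeds the reader's linear range, I will dilute it and account for that dilution.
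5. I will subtract the mean blank from each reading and average any coverslips that came from the same starter. That leaves three independent values per isolate.
6. I will plot those values and report the difference between the means with its uncertainty. If the scatter swamps the difference, I will say that the assay does not separate the isolates.

If one isolate is clearly lower, I can accept that it forms less biofilm under these conditions, since yield varies widely between strains. Nothing in the record calls for regrowing it. My report will state how the starters were grown and will describe the outcome as stained biomass on glass after 24 hours at 37°C, because the dye does not tell me how many cells were alive.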